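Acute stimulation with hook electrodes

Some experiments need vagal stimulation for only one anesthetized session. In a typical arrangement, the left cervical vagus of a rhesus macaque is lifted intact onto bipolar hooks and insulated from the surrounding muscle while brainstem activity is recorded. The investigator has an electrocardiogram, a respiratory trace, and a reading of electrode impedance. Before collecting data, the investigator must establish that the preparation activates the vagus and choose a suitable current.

Hooks stimulate whatever is laid across them, just as a cuff stimulates whatever it surrounds. The rhesus sympathetic trunk commonly lies against the vagus and may share its outer covering. Lifting the cord intact can therefore recruit both nerves and reverse the cardiac response. Neither insulation from muscle nor satisfactory impedance guards against this.

1. Mobilize approximately 3 cm of vagus by blunt dissection, supporting it in vessel loops.
2. Locate the trunk with the operating microscope and inspect its full exposed course for a junction. An apparently missing trunk suggests fusion.
3. Move a separate trunk aside. Where the nerves are united, make an exception to normal practice by opening their common adventitia or epineurium and separating them with the fascicles unharmed.
4. Lay the vagus alone on the hooks, keep it moist, and confirm that neither pole touches the trunk. Check electrical contact.
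5. Maintain spontaneous ventilation with an agent that preserves the respiratory response, such as propofol. Apply 30 Hz biphasic stimulation, at 100 µs per phase, in 30-second trains preceded and followed by at least 30 seconds of rest. Brief bursts can miss the response, whose latency is about 15 seconds.
6. Raise the amplitude stepwise from 0.2 mA, expressing each response as 100 × (rate − baseline) / baseline. Accept a current that consistently lowers respiratory rate by more than 20%. Helical cuffs need about 1 mA, but the threshold for hooks must be measured afresh.
7. Examine the electrocardiogram. Minimal slowing is expected and does not justify more current. If the heart speeds up, look for sympathetic tissue on the hooks, reposition the nerve, and repeat the train.

These expectations rest on limited experience with cuffs, and support for the cardiac sign is especially slight. Check it by seeing whether tachycardia disappears after the trunk is excluded. Responses should not be presumed for the right vagus, different anesthetics, or different species. Because sympathetic fibers can also run within the vagus, successful separation does not establish purely vagal stimulation.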